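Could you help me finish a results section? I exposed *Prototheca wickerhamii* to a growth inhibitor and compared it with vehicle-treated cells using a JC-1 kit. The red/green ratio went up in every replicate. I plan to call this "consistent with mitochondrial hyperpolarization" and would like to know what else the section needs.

Drop that phrase for now. Limited evidence shows that even CCCP, which dissipates potential, can increase this ratio in *P. wickerhamii*.

Repeat the experiment with inhibitor, vehicle and CCCP stained identically, then compare background-corrected ratios. If CCCP falls clearly below vehicle, your interpretation is provisionally supported, pending a second probe with its own successful uncoupler control. If it doesn't, your increase suggests at most a mitochondrial disturbance, and establishes neither hyperpolarization nor depolarization.

Meanwhile, report the ratio, stating that the assay was unvalidated and has behaved paradoxically in this species.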